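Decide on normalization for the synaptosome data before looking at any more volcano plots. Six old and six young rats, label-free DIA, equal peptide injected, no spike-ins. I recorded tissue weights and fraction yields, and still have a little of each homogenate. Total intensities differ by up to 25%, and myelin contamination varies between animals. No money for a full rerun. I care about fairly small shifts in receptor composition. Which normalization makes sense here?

Normalize to a fixed set of core synaptic proteins, so that you measure receptors relative to synaptic material. With equal peptide injected, extra myelin dilutes everything else, which total intensity normalization cannot correct.

Choose 50 to 100 well-measured presynaptic and postsynaptic proteins from SynGO, detected in all twelve rats, excluding receptors and their auxiliary subunits. Turn off the software's normalization and take log2 intensities. Calculate each reference protein's deviation from its mean across animals, then subtract each animal's median deviation from all its values.

Test age with limma, then repeat with a myelin score from PLP1, MBP, MOG and CNP as a covariate. Keep that as a sensitivity check, since adjustment can remove real effects if myelin tracks age. For composition itself, within-animal ratios such as GluN2B/GluN2A and GluA1/GluA2 are your strongest readout, because the scaling cancels.

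This approach cannot show overall synapse loss. Report yield per gram separately, and use the leftover homogenate to blot PSD-95, synaptophysin and your best hits against a total protein stain.

Before reopening the volcano plots, check the reference proteins against run order and age, then freeze the list. If presynaptic and postsynaptic members diverge with age, use the postsynaptic ones alone. Report confidence intervals, since six per group may leave 10 to 20% shifts unresolved.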